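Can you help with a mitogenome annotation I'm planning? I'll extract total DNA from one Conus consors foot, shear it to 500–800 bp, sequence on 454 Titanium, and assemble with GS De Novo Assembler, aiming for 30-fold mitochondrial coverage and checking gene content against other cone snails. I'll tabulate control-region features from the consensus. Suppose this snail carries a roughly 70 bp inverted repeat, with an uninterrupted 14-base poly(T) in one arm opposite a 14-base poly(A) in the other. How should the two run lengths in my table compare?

In the snail, the two runs are both 14 bases long, but your table will contain the lengths that the sequencer and assembler infer. The 454 method adds one nucleotide type per flow and estimates run length from the brightness of a single flash. Distinguishing 13 from 14 means resolving a difference of about 7%, and noise and nonlinearity make calls unreliable beyond roughly six to eight identical bases. Your runs are well into that range, and a one-base error is enough to make a perfect repeat look imperfect.

Thirty-fold coverage helps with random scatter, but it cannot remove systematic miscalling, which often shortens long runs. You might hope that the errors would match, since each run is read as T on one strand and A on the other. They may, but each consensus comes from a broad spread of calls with its own strand balance, read positions and quality, so they can easily settle on different integers. They could also agree on the same wrong number. Checking gene content will not expose this, because a non-coding run has no reading frame to break.

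I would be less worried about the assembler collapsing the inverted repeat. Titanium reads of roughly 400 bases should span it with unique sequence on both sides.

Expect, then, that one or both tabulated lengths may well miss 14 by a base or more, and that they may differ even though the real runs are equal. The exact values cannot be predicted, and a mismatch should not be interpreted as arm asymmetry, a hairpin bulge or heteroplasmy. List both as approximate homopolymer lengths until you have checked them with Illumina reads, preferably PCR-free, or Sanger reads from both directions. For Sanger, use a high-fidelity amplification and consider several clones, since polymerase slippage can also blur a 14-base run.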